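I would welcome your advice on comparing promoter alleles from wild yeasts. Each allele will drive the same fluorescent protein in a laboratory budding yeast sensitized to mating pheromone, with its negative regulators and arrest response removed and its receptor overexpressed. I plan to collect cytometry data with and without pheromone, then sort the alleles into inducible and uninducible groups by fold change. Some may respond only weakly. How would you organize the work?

Pheromone makes cells like yours accumulate more reporter even from constitutive promoters, up to three or four times as much. An uninducible allele can therefore land in your inducible group on its raw fold change alone.

Begin by building a constitutive version of your reporter in the same host. Run it in triplicate with your alleles and an unlabelled strain, without pheromone and at your highest dose, for your intended incubation. Save side scatter for each event, and subtract the unlabelled strain's signal within each treatment.

If the constitutive version holds still, sort the alleles as planned. If it goes up, my strong suspicion is that changing cell size and shape are responsible, so my first stab would be to divide fluorescence by side scatter, cell by cell, and retake the ratios. You want to see the control end up around one. If it misses, I'd next try each allele's raw fold change over the control's.

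Tabulate the values before and after correction, and class a weak allele as inducible only when it exceeds the control and its reporter mRNA also increases.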